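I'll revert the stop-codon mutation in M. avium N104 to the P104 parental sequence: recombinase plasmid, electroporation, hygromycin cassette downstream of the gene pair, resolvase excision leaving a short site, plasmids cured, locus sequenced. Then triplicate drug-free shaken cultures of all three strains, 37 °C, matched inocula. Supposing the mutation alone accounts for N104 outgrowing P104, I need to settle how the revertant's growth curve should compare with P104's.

I'm asking what would still separate the revertant from P104 once the codon is restored. Any other differences inherited from N104 don't affect growth, by the supposition, so that leaves whatever the construction introduces.

The hygromycin cassette and plasmids could impose a burden, but they are gone, and the cultures contain no drug. The short resolvase site remains. To matter, it would have to disrupt a terminator, a neighbouring promoter or transcript stability enough to alter growth. Sitting downstream of the gene pair, with both coding sequences intact, it is unlikely to do that.

I also notice that only the revertant goes through electroporation and repeated single-colony picks. M. avium can switch colony type, and locus sequencing would miss that or a mutation elsewhere. A switch could alter growth or clumping, and hence optical density. Still, this would be an accident in a particular clone, and nothing here makes it the expected outcome. Comparing colony appearance and keeping a couple of independent revertants would expose it cheaply.

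I therefore expect the revertant's curve to match P104's within experimental variation, with a similar lag, growth rate and plateau, while N104 outgrows both. Restoring the parental sequence should remove the growth advantage, and the design is a sound way to show it.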